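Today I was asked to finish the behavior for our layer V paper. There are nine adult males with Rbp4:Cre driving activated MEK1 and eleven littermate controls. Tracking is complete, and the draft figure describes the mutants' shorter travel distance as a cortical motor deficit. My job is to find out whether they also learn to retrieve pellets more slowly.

I have to remember that this Cre reaches the liver, leaving it enlarged in MEK1 mutants. My usual modest rationing could sicken or kill them, even with acceptable scale readings. I will pull everyone's chow two hours before a single 5-minute daily session and replace it afterward, extending toward four hours only if healthy mice barely reach. I will check condition daily and take any illness to the veterinarian, with fasting stopped.

That figure also overclaims. I will relabel it as lower spontaneous activity and mention liver pathology as a possible, unconfirmed cause.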